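Why should insisting that a line start at zero change its rate? Pollutant uptake by plastic often begins with a rapid surge. A single exponential anchored at the origin can accommodate this only by overstating the rate constant. Any fitted parameter may similarly inherit a process that the model leaves out.

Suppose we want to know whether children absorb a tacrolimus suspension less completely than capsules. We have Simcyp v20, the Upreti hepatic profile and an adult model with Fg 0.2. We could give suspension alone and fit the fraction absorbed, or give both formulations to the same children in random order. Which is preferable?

The first design estimates one loss while assuming the size of another, so any unmodelled loss is charged to the estimate. Gut metabolism corresponds to the surge, and absorption to the rate constant, although the error runs downward: too little simulated metabolism makes the suspension look poorly absorbed. Choose the crossover, where shared losses largely cancel.

When modelling those data, remember that v20 supplies Upreti without intestinal ontogeny and Salem with a maturing gut. Default Upreti can roughly double predicted exposure relative to observation. Because evidence is limited and mixed, check against the capsule AUCs first. Enter maturing, flat and Upreti gut curves in turn, with CYP3A5 ontogeny fixed, and carry every acceptable combination into the suspension fit.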